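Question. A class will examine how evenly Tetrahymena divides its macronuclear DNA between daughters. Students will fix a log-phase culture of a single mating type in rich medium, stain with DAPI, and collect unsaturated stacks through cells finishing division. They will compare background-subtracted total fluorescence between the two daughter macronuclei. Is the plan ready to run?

Model answer. Fluorescence is serving as a measure of DNA, which fails if some of the DNA occupies a compartment that stains disproportionately weakly. Tetrahymena appears to have such a compartment. Its Pdd1p heterochromatin bodies look depleted with DAPI, for reasons unknown, but probably concentrate DNA, and must be assessed with an anti-DNA antibody backed by FISH.

Those bodies, however, belong to the new macronuclei that develop during conjugation. Well-fed cells of one mating type do not conjugate, so the structures are absent. The students are comparing two halves of one mature macronucleus, with the same kind of chromatin, stained together in one cell.

The plan is ready. They should sum DAPI fluorescence over each daughter macronucleus and express each value as a fraction of the pair's total.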